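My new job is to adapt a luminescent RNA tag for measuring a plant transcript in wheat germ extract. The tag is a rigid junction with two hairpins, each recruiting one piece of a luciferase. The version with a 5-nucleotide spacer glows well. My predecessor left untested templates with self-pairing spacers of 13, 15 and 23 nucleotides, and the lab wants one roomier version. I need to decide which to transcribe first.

Light appears in this assay when the proteins on the two hairpins bring their luciferase pieces together. A rigid junction fixes where those proteins point, so lengthening the connecting helix swings one around as well as moving it away. Each base pair contributes about 33 degrees and 0.28 nm.

My templates add 8, 10 and 18 nucleotides to the working tag. If I treated each nucleotide as a step, the 15-nucleotide spacer would look ideal at 330 degrees. But these spacers provide both strands, so I really have about 4, 5 and 9 new pairs, or roughly 130, 165 and 300 degrees.

That puts both shorter candidates near a half turn, where I may see nothing, and I can't count on flexible linkers to help. The 23-nucleotide spacer comes most of the way around. Its extra 2.5 nm should only dim it, so it goes first.

The halving is an inference from one family of scaffolds. I'll verify the pairs by folding each whole tag, then look for loss and recovery across spacers of 5 to 27 at equal RNA amounts.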